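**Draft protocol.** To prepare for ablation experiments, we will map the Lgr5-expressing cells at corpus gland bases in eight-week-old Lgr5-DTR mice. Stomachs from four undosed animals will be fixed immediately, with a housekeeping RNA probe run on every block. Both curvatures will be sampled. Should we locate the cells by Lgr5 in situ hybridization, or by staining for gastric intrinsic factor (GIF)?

**Comments.** RNA decay is the obvious concern, but prompt fixation and the control probe address it.

A marker can also spread to other cells when a tissue changes state. After repeated diphtheria toxin doses, Lgr5 can persist despite near-complete chief cell loss, probably through induction in survivors. Evidence across labs is mixed, so ablation itself should be checked with GIF.

That response needs an injury, and these animals are undosed. Hybridization directly answers your question, whereas GIF would label chief cells whether or not they express Lgr5.

1. Cut vertical sections from both curvatures.
2. Hybridize for Lgr5 with your routine controls.
3. Count positive basal cells per gland, and average by region within each mouse.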